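A hurried reader of a native gel credits all the activity near EGFP-tagged SOD1 to that enzyme. Yet mouse cells making the fusion also make their own SOD1, which runs close by despite being lighter, because charge and shape affect migration too.

Likewise, on brain blots, secreted amyloid precursor protein travels almost level with its full-length parent. An antibody against a domain they share reports both, exaggerating secretion. In each case, one position holds two species and receives one name.

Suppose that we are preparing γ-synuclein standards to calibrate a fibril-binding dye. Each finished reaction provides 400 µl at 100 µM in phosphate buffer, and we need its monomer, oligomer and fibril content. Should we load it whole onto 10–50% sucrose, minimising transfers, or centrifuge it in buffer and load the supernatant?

Loading it whole makes depth the sole evidence of identity, so anything travelling with fibrils is counted with them. Here the counterpart of mouse SOD1 or full-length precursor is the dense oligomer. If present, it would inflate fibril mass and make the dye's response per unit of fibril look too low.

Take the second route. Dense synuclein oligomers can join fibrils in 50% sucrose, yet remain suspended after 30 minutes at 100,000g in plain buffer. Perform that spin, and calculate fibrils from the drop in concentration against an unspun sample. Then run the supernatant on the gradient at 113,000g for four hours, counting everything deeper than a fresh monomer control as oligomer.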